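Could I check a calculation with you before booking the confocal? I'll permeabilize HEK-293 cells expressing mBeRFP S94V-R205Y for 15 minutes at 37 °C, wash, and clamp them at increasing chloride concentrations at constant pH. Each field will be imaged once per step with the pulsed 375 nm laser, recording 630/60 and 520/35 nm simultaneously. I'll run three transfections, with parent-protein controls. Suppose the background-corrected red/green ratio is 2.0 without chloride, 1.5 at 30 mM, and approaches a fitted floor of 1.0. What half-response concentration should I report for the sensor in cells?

The ratio spans 2.0 to 1.0, so its midpoint is 1.5, reached at 30 mM. If that number proved wrong despite good controls, the likeliest unseen step would be the clamp, because a weakly responsive parent protein cannot show whether intracellular chloride matches the bath. A twofold error would require cells to reach only about half the applied concentration. That is unlikely for a small ion in permeabilized cells, provided the ratio settles before each image.

Another candidate is cumulative 375 nm damage specific to the variant, which could mimic a response because exposure rises along with chloride. It would have to account for a sizeable part of the 0.5 ratio drop, which is unlikely with one moderate exposure per step. A final return to zero chloride would reveal it.

Finally, a ratio midpoint differs from the dissociation constant if binding changes the green signal. For one-site binding, the midpoint equals Kd multiplied by the free-to-bound green brightness ratio. This affects conversion to an affinity but leaves the measured half-response intact.

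The value to report is about 30 mM, as the apparent half-response concentration of the red/green ratio in permeabilized HEK-293 cells, with the pH, temperature and optical settings stated.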